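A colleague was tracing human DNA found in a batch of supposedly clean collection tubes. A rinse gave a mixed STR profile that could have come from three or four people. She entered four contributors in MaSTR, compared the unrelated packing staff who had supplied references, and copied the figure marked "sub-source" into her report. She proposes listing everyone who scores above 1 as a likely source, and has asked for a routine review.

The list should be rebuilt before it goes out. She copied the Simple LR, which combines loci without keeping a worker in one contributor position. If only three people left DNA, her model has a spare component, and workers who contributed nothing can be expected to score above 1. The likely reason is that they can match different components at different loci. Good DNA quality does not prevent this.

She needs the Overall LR, even though it is labelled "sub-sub-source". With four contributors, it equals (P₁ + P₂ + P₃ + P₄)/4, where each P is the product of all locus LRs with the worker fixed in that position. It addresses whether the worker contributed at all, and usually leaves non-contributors under or close to 1. A value barely over 1 offers almost no support.

She should verify the software's definitions, run three contributors as well, and state which findings depend on the count. The inflation is not well quantified, so she should also overcount a known mixture by one and compare both outputs for people known to be absent.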